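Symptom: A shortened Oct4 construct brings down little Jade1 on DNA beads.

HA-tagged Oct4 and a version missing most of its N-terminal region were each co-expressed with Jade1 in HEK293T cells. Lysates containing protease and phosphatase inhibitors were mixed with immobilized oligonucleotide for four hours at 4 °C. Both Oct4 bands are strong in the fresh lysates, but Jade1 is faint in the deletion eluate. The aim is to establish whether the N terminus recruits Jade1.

Possible cause: Truncated Oct4 can be selectively degraded while the beads rotate, even in the cold. Standard cocktails give poor cover against the proteasome, and fresh lysate cannot reveal a later loss.

Remedy: Protect the bait first, because no calculation can compensate once most of it is gone.

1. Dilute 10 mg/mL MG-132 in DMSO 1:500 into all lysis, dilution and binding buffers just before use, giving 20 µg/mL. Retain the other inhibitors and treat controls alike.
2. Check protection against a DMSO-only reaction, as the supporting evidence is slight. Blot the entire mixture, beads included, when binding starts and ends. The end-to-start ratio should approach one for each Oct4 form and Jade1. Otherwise, shorten binding or adjust the inhibitors.
3. Use the dimer-binding MORE element, which favors Jade1 recruitment over the simple octamer.
4. Measure Jade1 in each input, since full-length Oct4 can lower it. Calculate bound/input, subtract that ratio for a Jade1-only control, and compare at similar Oct4 recovery.

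Rescue does not identify the protease, because MG-132 also blocks calpains and some cathepsins.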